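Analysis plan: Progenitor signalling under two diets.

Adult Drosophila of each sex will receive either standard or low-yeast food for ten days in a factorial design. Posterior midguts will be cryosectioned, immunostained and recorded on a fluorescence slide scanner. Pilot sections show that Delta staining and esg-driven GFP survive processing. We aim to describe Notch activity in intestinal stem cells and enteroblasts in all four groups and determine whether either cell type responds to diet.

The conventional readout, Su(H)GBE-lacZ, labels enteroblasts but misses the low baseline activity of stem cells. All four groups could therefore appear to have identical, inactive stem cells, even with longer scans. We will use E(spl)mβ-lacZ, which generally detects that weak activity alongside a much stronger enteroblast signal.

Small GFP-positive cells will be classified as stem cells if Delta-positive and as enteroblasts if Delta-negative. Reporter brightness will play no part in classification. Each cell's score will be its mean β-galactosidase intensity within an eroded mask, minus the median of matching reporter-free cells. Scores will remain continuous and will be summarised by cell type within each gut.

Before comparing diets, we will induce Notch RNAi in reporter adults using esg-Gal4 and temperature-sensitive Gal80, shifting from 18°C to 29°C for up to a week. Stem cell scores must approach background while remaining detectable in controls matched for temperature and reporter dosage.

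Support for this reporter is qualitative, so we will validate scoring on our sections and avoid converting intensities into fold changes in Notch activity.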